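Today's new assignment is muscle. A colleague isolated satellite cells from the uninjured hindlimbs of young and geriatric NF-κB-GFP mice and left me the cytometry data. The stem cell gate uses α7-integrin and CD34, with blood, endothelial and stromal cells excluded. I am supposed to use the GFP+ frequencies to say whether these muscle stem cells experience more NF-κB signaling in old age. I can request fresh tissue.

My concern is that satellite cells change markers as they activate and differentiate. If strong signaling pushes old cells out of the gate, and mild signaling makes too little GFP, the frequency could sink despite increased activity. That reversal can occur in blood stem cells, though the evidence is narrow and the causes unsettled. I cannot assume it applies to muscle.

Fresh tissue is therefore essential. I'll measure phospho-p65 and endogenous targets such as Il6, keeping digestion identical between ages because isolation itself can stimulate cells. Those measurements will determine what I say about basal activity.

To learn whether the old reporter is responsive, I'll culture matched aliquots with and without TNF. Poor induction would point toward silencing or a signaling defect.

I'll also score GFP in committed progeny, then sort positive and negative satellite cells and compare self-renewal, calculating 1 − (positive output / negative output) at each age. If GFP falls despite higher endogenous signals and good induction, a larger old deficit would favor exit. Only lineage tracing would establish it.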